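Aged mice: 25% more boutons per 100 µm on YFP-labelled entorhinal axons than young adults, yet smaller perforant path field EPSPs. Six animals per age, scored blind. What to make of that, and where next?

My best bet is that the aged mice have fewer entorhinal axons, with more boutons on those remaining. Density per 100 µm says nothing about total input, so both findings can hold. Alternatively, the extra swellings may not be synapses, as ageing axons develop varicosities, particularly with long-term YFP expression. Swellings that are hollow or hold only mitochondria can pass for boutons, even with blind scoring or a size cutoff. The third possibility is that the synapses are real but weaker.

Start with your existing recordings and plot fEPSP slope against fibre volley amplitude. Smaller volleys with an unchanged relationship suggest fewer or less excitable axons. A smaller response for the same volley points to fewer working synapses per axon or weaker ones. Check that imaging and recording sampled the same pathway, medial or lateral, and that the 25% holds with the mouse as the unit.

Then stain spare sections for bassoon and Homer1, and score the fraction of YFP swellings with apposed puncta. Include the shafts, since synapses can also lie between swellings. How well swellings track synapses is uncertain and may depend on pathway and method, so check both ages rather than borrowing a correction factor. If the excess vanishes when you count synaptic sites per 100 µm, it probably reflects a change in axon shape. Measure total synaptic density and molecular layer thickness too, and quench lipofuscin, which can mimic puncta.

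If the boutons are synaptic but transmission is weak, use paired-pulse ratios to assess release probability, and AMPA/NMDA ratios or strontium-evoked quantal events for postsynaptic changes. Serial electron microscopy is the fallback for ambiguous staining. I'd hold off calling this compensatory until you've shown both axon loss and real extra synapses.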